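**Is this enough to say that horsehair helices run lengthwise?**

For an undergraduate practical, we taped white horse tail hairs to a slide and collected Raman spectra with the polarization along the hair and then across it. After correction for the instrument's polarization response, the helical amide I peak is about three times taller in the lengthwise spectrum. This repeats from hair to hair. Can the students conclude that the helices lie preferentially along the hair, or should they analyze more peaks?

Judging by amide I alone is standard, and its flaw is that it can hide alignment. In some silks, α-helices and 3₁-helices may both follow the fiber axis while polarizing that band in opposite senses. It then comes out equal in both spectra, and you have to inspect the bands near 1266, 1241 and 1416 cm⁻¹ before claiming that the helices are random.

Your peak differs threefold, so it plainly has not been canceled. Hair keratin's helices are also of the α type, whose carbonyl groups point roughly along the helix axis. A stronger lengthwise signal is just what they should give when they follow the hair.

So yes, go ahead with the ordinary analysis. Have the students calculate P = (I∥ − I⊥)/(I∥ + I⊥), which for your ratio is (3 − 1)/(3 + 1) = +0.5, and quote the spread between hairs. Random orientation would give zero, and perfectly axial α-helices about +0.7. They can conclude that the helices lie preferentially along the hair, with no additional peaks required.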